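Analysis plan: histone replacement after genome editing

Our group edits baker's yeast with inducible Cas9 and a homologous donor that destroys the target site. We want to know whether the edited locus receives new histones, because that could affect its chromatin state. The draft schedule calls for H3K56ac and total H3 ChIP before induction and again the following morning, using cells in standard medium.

Reading an unchanged morning ratio as proof that the locus kept its old histones would be a mistake. Sirtuins seem to erase H3K56ac from repaired chromatin before it accumulates, and checkpoint signaling cannot be trusted to protect it. Even with sirtuins inhibited, the increase is short-lived.

The schedule will therefore change in two ways. We will run matched cultures with and without 25 mM nicotinamide, maintained from Cas9 induction onward. We will also track cutting and editing in each and harvest frequently as edited product appears.

Using shared chromatin for both antibodies, we will compute (H3K56ac IP/input)/(H3 IP/input) about 0.6 kb from the cut and at an untargeted locus, plotting each against its own starting value. A temporary local increase that requires nicotinamide will support new histone deposition. Total H3 recovery will report reassembly, and Rad53 blots will check for altered checkpoint signaling.

This expectation comes from limited evidence on single-strand annealing. Donor repair may differ, and asynchronous cutting may blur a peak, so a pilot will set the timing.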